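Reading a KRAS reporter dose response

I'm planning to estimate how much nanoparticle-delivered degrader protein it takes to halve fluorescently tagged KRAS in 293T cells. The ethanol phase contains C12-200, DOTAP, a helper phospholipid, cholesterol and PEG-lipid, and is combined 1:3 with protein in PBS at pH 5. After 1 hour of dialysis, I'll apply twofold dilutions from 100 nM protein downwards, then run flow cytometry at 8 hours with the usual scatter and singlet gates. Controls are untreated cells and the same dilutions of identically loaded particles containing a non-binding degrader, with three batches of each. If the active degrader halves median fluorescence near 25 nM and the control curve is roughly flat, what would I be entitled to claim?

I start from the fact that this formulation method was developed for nucleic acids, which are densely anionic and tolerate acid and ethanol. A protein may load poorly or partly unfold at pH 5 in 25% ethanol. The exposure is brief, though, and permanently cationic DOTAP helps retain protein with anionic surfaces. Wholesale failure would give two flat curves, so the supposed result shows that some active protein arrives. Partial losses would raise the dose needed, which is part of this formulation's potency.

Could the cationic lipids instead be dimming cells by damaging them? Scatter gates don't remove every injured cell, but halving the median would require injury across much of the gated population. The non-binding particles carry the same lipid dose and should do the same. Their flat curve makes that explanation unlikely, although it doesn't prove that no cells died.

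I would therefore claim that this formulation causes dose-dependent, binding-dependent loss of tagged KRAS, consistent with targeted degradation, and halves the reporter signal at about 25 nM applied protein after 8 hours in 293T cells. I would subtract autofluorescence before equating that with half the reporter protein, and state whether the dose means total or encapsulated protein. The figure doesn't give the cytosolic concentration or the potency against endogenous KRAS.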